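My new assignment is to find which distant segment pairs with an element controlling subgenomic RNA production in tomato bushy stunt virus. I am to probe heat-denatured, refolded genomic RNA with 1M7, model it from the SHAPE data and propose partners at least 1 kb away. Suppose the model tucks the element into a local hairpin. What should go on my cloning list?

I can't stop at that hairpin. In this refolded, protein-free RNA, restrained models, suboptimals included, omit some functional distant pairings, partly because those pairings barely form in the tube. I'll fold with and without the reactivities, with otherwise identical settings and no distance limit, and merge the long-range helices from both best structures, expecting only partial recovery. Partners stay even if they are reactive or paired elsewhere. For each one, I'll clone a disruption of either strand plus the compensatory double mutant, and look for loss and rescue of subgenomic RNA.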